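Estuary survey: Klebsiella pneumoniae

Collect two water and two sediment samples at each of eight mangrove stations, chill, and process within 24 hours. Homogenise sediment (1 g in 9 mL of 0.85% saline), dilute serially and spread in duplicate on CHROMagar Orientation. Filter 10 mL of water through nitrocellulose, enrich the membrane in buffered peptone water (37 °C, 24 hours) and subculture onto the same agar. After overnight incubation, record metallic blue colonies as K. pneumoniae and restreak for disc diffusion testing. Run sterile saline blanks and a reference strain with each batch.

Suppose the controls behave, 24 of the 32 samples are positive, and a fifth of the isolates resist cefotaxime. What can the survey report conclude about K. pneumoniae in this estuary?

The report can conclude only that 24 of 32 samples yielded presumptive Klebsiella-group coliforms, and that a fifth of those isolates resist cefotaxime. Neither figure can yet be assigned to K. pneumoniae.

On CHROMagar Orientation, metallic blue is shared by Klebsiella, Enterobacter, Citrobacter and Serratia, along with relatives such as Raoultella. These organisms are common in estuarine water and sediment, and non-selective enrichment grows them too, so they could make up much of the collection. The controls show that the saline is sterile and that K. pneumoniae turns blue, but they do not test whether other species do.

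The 75% positivity may therefore be a considerable overestimate. The resistance figure could be wrong in either direction, particularly because Enterobacter and Citrobacter freundii carry chromosomal AmpC enzymes that confer cefotaxime resistance when overproduced.

Identify the restreaked isolates by MALDI-TOF or a validated species-specific PCR, taking several colonies per sample where possible. Then recalculate positivity and resistance using confirmed isolates only.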